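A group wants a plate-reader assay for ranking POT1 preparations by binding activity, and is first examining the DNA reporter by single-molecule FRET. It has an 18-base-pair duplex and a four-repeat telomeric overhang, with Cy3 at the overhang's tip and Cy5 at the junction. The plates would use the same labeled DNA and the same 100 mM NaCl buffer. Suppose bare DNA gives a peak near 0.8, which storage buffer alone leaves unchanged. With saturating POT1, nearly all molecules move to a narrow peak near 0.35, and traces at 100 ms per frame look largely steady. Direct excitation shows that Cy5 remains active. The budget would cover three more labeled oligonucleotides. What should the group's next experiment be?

A peak near 0.8 fits a four-repeat overhang folded into a quadruplex in sodium, and a shift to 0.35 fits POT1 holding it open. The instrument, though, only compares red and green photon counts, so anything that changes either dye's brightness could move that peak.

Loss of Cy5 is the obvious candidate, but it still responds to direct excitation, and a dead acceptor would give a value near zero. Nuclease cleavage should release the Cy3 tip, which would remove spots instead of creating a narrow new population. Storage buffer has already been excluded.

Protein sitting beside Cy3 can brighten it, and that is plausible here because POT1 favors the 3′ end. However, the acceptor-to-donor ratio has fallen about sevenfold, more than I would expect from that effect alone. More importantly, any such brightening would itself report binding. It would complicate a distance measurement, but the group only needs to rank preparations on one unchanged reporter, so moving the dyes would buy little.

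The steady traces could conceal motion faster than 100 ms, but a plate reader averages over that anyway. Two POT1 molecules can occupy this overhang, so the response may not be linear with occupancy, though it should still order preparations consistently. The remaining uncertainty is practical, namely whether the change is reproducible in wells. Saturating protein would make good and poor preparations look alike, so the comparison needs titration curves.

I would go straight to a pilot plate with the existing DNA, at around 10 nM in the same buffer, titrating replicate dilutions of a reference preparation and ranking later batches by the protein needed for half the ratio change. Include protein-only wells to subtract background, and reread the plate to confirm that the signal has settled. I am fairly confident this will give a usable assay, and I would leave the oligonucleotide budget unspent for now.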